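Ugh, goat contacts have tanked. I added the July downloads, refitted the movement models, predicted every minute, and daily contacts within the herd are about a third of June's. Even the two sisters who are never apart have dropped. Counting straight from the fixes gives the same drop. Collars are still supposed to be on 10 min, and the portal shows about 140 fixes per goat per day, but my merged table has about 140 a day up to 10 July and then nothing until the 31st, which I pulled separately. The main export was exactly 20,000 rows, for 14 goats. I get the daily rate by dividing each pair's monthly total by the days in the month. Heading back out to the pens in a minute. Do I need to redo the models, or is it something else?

Your export almost certainly hit a 20,000-row limit. Fourteen goats at 140 fixes a day reach that in about ten days, so you're dividing roughly 11 days of contacts by 31, which gives your third.

- Download July again in weekly chunks, checking that each is under 20,000 rows.
- Merge, remove duplicates by goat and timestamp, and confirm about 140 fixes per goat every day.
- Refit with the same model settings and predict again, since the current fits lack 20 days of data.
- Divide by the days both goats have data, and don't predict across long gaps.

For a quick check before the pens, divide the sisters' contacts for 1 to 10 July by ten. That should look like June's rate.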